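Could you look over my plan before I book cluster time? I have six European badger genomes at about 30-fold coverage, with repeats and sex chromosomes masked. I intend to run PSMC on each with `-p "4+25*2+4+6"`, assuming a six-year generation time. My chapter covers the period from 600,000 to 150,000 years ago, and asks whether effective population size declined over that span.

Your plan is fine. Extra runs matter when you interpret the young end of a curve, where either merging or splitting the first interval can produce a false peak. You would then compare the unsplit pattern with versions beginning `2+2` and `1+1+1+1`, keeping each genome's least spiky curve. Your window, however, comes no closer than 25,000 generations ago, well beyond that first interval. Use your single pattern for all six badgers, bootstrap as usual, and report the mutation rate and generation time behind your dates.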